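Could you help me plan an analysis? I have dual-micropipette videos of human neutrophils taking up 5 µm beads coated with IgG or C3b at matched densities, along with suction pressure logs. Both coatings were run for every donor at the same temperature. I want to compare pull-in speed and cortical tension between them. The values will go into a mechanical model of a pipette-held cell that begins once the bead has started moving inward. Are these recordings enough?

Most people would start by tracking the beads and calculating tension from the pressure logs, and that is right here. Pipette delivery misleads when it is used to predict how often beads bound in suspension get internalized, because it can make C3b look as efficient as IgG. Your model describes a held cell that is already engulfing, so that frequency never enters it.

1. Calibrate distance, frame timing and zero pressure, and align the videos at the onset of inward movement.
2. Track each bead relative to the cell body, and fit its speed over a consistently defined pull-in phase.
3. Use frames in which the aspirated projection is roughly hemispherical and stationary to calculate tension as T = ΔP/[2(1/Rp − 1/Rc)]. Here ΔP is suction pressure, Rp is the pipette's inner radius, and Rc is the radius of the cell body.
4. Summarize each coating within each donor, and pass those estimates and their uncertainty to the model.

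You need no additional uptake assay. If the coatings give similar values, report that their mechanics are similar once engulfment is under way.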